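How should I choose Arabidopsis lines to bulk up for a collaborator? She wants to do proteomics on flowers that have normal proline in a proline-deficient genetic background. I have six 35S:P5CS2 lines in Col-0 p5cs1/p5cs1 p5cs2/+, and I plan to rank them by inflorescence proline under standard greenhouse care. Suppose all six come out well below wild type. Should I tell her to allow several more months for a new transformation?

An inflorescence reading reflects both the line and the conditions under which it flowered. For this construct in this mutant, ordinary watering gives low floral proline, even though expression and proline can be high before flowering. Your screen would therefore reject usable plants, and you should expect the same problem in new transformants.

Mild salt restores their inflorescence proline to around the unstressed wild-type value. When flowering starts, give 100 mM NaCl twice a week and keep it up through the last harvest. Grow wild type and the untransformed mutant next to your lines on the same regime, and do your ranking on inflorescences from the treated plants.

Your collaborator needs that schedule and both controls too. Salt changes protein abundance in its own right, and comparing treated transgenics only with untreated plants would credit those changes to P5CS2. Let her know that roughly half the pollen will still be defective, with no evident worsening from the treatment.

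Skip the new transformation, bulk up your existing lines, and send the watering instructions with the seed.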